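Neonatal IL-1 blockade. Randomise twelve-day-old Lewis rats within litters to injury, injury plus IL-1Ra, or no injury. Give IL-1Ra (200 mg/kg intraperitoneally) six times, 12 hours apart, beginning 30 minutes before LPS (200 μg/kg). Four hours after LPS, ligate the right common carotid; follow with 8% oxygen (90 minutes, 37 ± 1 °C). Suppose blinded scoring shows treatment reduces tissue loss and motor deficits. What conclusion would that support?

The result would support the conclusion that systemic IL-1Ra, begun before the insult, protects the neonatal rat brain against combined LPS and hypoxia-ischaemia, and that IL-1 signalling contributes to the tissue loss and motor impairment.

IL-1Ra is a selective antagonist of the type 1 IL-1 receptor, so its benefit implicates IL-1α, IL-1β or both. Randomisation within litters balances maternal care and litter susceptibility, blinding protects the scoring, and the uninjured group shows how complete the rescue is.

Cooling also protects the immature brain, but to explain the result the drug would have to keep treated pups appreciably colder for hours. IL-1Ra blunts fever and has little effect on normal temperature. Pups this young also depend heavily on their surroundings for warmth, and both injured groups share the same 37 °C hypoxia and the same nests afterwards. Drug-induced hypothermia is therefore an unlikely explanation, and any fever prevented would itself be a consequence of IL-1 blockade. Because dosing is systemic, the protection may involve receptors both inside and outside the brain.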